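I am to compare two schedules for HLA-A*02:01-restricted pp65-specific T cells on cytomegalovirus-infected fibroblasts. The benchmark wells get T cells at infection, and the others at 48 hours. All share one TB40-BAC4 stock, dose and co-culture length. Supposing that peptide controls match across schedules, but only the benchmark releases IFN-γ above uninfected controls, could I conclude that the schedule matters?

Deteriorating T cells are the obvious worry, but matching peptide responses would dispose of that.

I am also trusting a benchmark, and an established stock can supply a signal of its own. Some Bacillus production strains carry old vector DNA, so they can test positive for a plasmid they never received.

That would mislead me if my expectation came from a different virus. AD169's heavy pp65 load probably lets presentation outrun evasion, whereas TB40-BAC4 can give nothing with addition at 48 hours, despite IFN-γ pretreatment and missing US2, US3 and US6. Laboratories disagree, so each must test its own design.

But my benchmark is the very same TB40-BAC4 stock, leaving no strain difference to misattribute. I'll run the comparison as written, and would conclude that scheduling matters for this dose and these effectors.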